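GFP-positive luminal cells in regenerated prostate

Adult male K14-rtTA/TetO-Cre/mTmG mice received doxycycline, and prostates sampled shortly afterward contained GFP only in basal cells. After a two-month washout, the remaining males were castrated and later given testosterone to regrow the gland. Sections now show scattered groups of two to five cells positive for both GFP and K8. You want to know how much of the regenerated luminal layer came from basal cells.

Possible cause: Cre may have switched on without doxycycline. In the mammary gland, this driver can label luminal cells during pregnancy even when virgin labeling is strictly basal, so small luminal clones at lactation are read as probable leak. That evidence is limited, and the mechanism is unknown. Whether prostate regrowth does the same needs testing in your colony.

Your early sections and washout cannot answer this, because both precede regrowth. Negative K14 staining cannot either, since a brief burst of Cre leaves a permanent mark.

What to do:

1. Put males carrying all three transgenes through identical castration and testosterone treatment without ever giving them doxycycline. Collect the same lobes on the same day of regrowth. This is the decisive control, and intact males cannot replace it. Each additional driver needs its own.
2. In both groups, count luminal clones per amount of epithelium. Record clone sizes and the labeled fraction of luminal cells.
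3. Calculate one value per mouse, then subtract the never-induced mean from the induced mean. Only the excess can be attributed to induction, and it may still include rare luminal cells labeled during the pulse.
4. Inspect each clone for labeled basal neighbors. Their absence favors recombination within the luminal lineage. Their presence says little if most basal cells are green.
5. If an excess remains, label nearly all luminal cells in another cohort and see whether unlabeled cells dilute them during regrowth, scoring each region separately. A stable fraction argues against substantial basal input. If it falls, exclude expansion of luminal cells that escaped labeling.

How to report it: Until the control is scored, state that the clones do not establish basal origin. Real conversion remains possible, but background could account for the whole of such a sparse signal.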